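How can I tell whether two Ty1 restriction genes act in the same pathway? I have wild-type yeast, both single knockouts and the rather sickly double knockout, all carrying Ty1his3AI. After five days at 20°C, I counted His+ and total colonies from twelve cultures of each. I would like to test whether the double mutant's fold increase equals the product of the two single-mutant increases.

People usually fit an interaction to log rates from saturated cultures, but growth history could create that interaction. Apparent Ty1 rates can drop around sixfold by early stationary phase, and your genotypes need not drop equally.

Repeat the cultures before fitting. Harvest each genotype in mid-exponential phase after the same number of doublings, calculated as log2(final/initial viable density), allowing the double knockout extra time. Plate straight away, because His+ frequency can also decline with each doubling of outgrowth, even at 30°C. Trust the interaction more if it persists at a second exponential harvest density.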